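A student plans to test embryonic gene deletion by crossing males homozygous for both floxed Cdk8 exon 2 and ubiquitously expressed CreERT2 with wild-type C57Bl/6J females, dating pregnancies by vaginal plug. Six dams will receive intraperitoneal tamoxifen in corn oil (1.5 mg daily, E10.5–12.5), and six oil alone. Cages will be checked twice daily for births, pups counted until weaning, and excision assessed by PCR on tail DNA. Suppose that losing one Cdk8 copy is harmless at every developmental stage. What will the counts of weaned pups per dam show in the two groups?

Every embryo from your cross inherits one floxed allele, one wild-type allele and CreERT2. Excision therefore produces heterozygotes, which you assume are harmless, so genetics alone predicts equal counts.

However, the oil group controls only for injection and vehicle. The treated dams also receive a potent oestrogen receptor modulator at roughly 50 to 60 mg/kg daily for three days. At that dose in mid-gestation, tamoxifen commonly disrupts placental function and causes fetal loss. Its effects also extend to delayed or failed labour and poor nursing. A regimen that allows embryo collection can still yield few live weanlings, and none of these losses cancels against oil. Tail PCR would confirm excision in survivors, making the deletion look responsible.

Expect markedly fewer weaned pups per tamoxifen-treated dam, probably with whole litters lost, against roughly five to seven per successful control pregnancy. The deficit would reflect tamoxifen toxicity. Have the student add identically dosed dams mated to CreERT2 males lacking the floxed allele, and count implantations and live fetuses at about E18.5. If weanlings are essential, pilot a lower dose with progesterone, monitor for obstructed labour, and plan for caesarean delivery and fostering.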